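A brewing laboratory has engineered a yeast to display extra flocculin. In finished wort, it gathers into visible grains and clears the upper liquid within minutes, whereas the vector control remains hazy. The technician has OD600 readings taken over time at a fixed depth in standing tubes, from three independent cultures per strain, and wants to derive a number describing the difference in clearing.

Begin with what lowers a reading. Cells must collide, adhere and form clusters that sink past the sampling point. If adhesion needs forced contact, that chain never starts, and a cohesive strain can resemble its control. One would then centrifuge the cells and measure release from an undisturbed pellet under gentle rolling. This yeast forms grains unaided, so the chain is operating and the existing readings answer the question.

Within the photometer's linear range, the blank-corrected OD of a dispersed sample is approximately proportional to cell concentration: OD(t) = k × C(t).

Dividing by the initial reading cancels k, so the fraction remaining at that depth is OD(t)/OD(0). The fraction cleared is therefore:

S(t) = 1 − OD(t)/OD(0)

Single yeast cells also sink, so subtract the control at a common time:

ΔS = S(engineered) − S(control)

Calculate ΔS for each independent pair of cultures, and report its mean and confidence interval. A positive value quantifies the additional settling in this wort, although it does not measure bond strength.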